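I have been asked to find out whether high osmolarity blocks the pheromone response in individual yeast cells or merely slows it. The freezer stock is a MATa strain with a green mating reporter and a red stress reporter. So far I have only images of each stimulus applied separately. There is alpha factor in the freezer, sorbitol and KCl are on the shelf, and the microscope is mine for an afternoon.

My instinct is to use sorbitol because it is non-ionic and yeast tolerate it well. However, tolerating one stimulus does not mean surviving both. With 10 µM alpha factor, I should expect 1 M sorbitol to kill about a third of cells in two hours, whereas 0.75 M KCl should cost about one in twenty despite being the stronger shock. Dead cells make no more green reporter and can glow red, which is exactly how a blocked mating response would look. I will use KCl.

1. I will prepare 10 mL of normal-strength synthetic complete medium containing 1.12 g KCl, which is 1.5 M, and 20 µM alpha factor. Mixing this 1:1 with log-phase culture gives 0.75 M and 10 µM.
2. I will pilot no treatment, pheromone alone, KCl alone, and both, staining samples with 0.01% methylene blue before treatment, at two hours, and at the end.
3. I will count several hundred cells per condition and divide blue cells by the total. If two-hour death is far above one in twenty, the single treatments will show me which dose to lower. A milder option is 0.5 M KCl.
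4. I will exclude dead cells by a viability criterion independent of both reporters and record the fraction removed. Reporter-free cells, treated identically, will reveal false fluorescence.
5. I will image for about three hours. Induction may lag by around half an hour and plateau slightly lower, so an early snapshot could confuse delay with suppression. That timing applies to an enzymatic reporter, and mine may differ.

At 0.5 M KCl, unbudded cells should respond late but fairly uniformly, so I will suspect death first in any separate silent group. The expected losses rest mainly on one strain background with simultaneous addition, and their mechanism is unresolved. My own counts will settle the final doses.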